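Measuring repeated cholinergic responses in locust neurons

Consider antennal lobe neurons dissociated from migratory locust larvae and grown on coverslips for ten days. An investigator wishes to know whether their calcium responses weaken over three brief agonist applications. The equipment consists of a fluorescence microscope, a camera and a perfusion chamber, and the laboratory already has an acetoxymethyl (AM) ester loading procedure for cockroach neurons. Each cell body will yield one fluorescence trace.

The choice of indicator determines whether this question can be answered. Cultured locust neurons rapidly clear several common AM dyes from the cytosol, both into internal compartments and out of the cell. The resulting loss of signal can resemble desensitization, and no drift correction restores it. Success in cockroaches offers no assurance.

Begin with Cal-520 AM. After a 10-minute wash in L15 containing 10 mM HEPES (pH 7.3), load at 8 µM in the same medium for 90 minutes at 30 °C.

Next, run a full-length pilot, including the cockroach dye if there is reason to keep it. Fluorescence should remain even and steady. Puncta suggest sequestration, while fading outside the illuminated area suggests dye loss. Challenge separate coverslips early and late with 5 µM calcimycin, an ionophore that raises calcium independently of receptors. A poor response casts doubt on the dye, and a poorer late response calls for shorter recordings or altered loading. Intracellular injection remains available if bulk loading fails.

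For the experiment, perfuse continuously and excite dimly at 475 nm, taking a 500 ms exposure every 2 seconds with 4 × 4 binning. Allow 10 minutes of baseline to reveal spontaneous transients. Deliver each pulse as 10 µM carbachol for 1 minute, followed by a 9-minute washout. Carbachol resists the acetylcholinesterase found on most of these cells. Close with calcimycin.

Subtract background frame by frame and compute ΔF/F = (F − F₀)/F₀, using the pretreatment baseline as F₀. The normalized response is 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values beyond about 110% may reflect damage, although they should not be rejected automatically in potentiation work. Check for baseline recovery and similar successive peaks, and attribute a decline to the cells only after retention is confirmed.

Evidence for dye failure is qualitative, and loss rates are unknown. Even Cal-520 needs its own pilot in fresh cultures, other ganglia or intact tissue.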